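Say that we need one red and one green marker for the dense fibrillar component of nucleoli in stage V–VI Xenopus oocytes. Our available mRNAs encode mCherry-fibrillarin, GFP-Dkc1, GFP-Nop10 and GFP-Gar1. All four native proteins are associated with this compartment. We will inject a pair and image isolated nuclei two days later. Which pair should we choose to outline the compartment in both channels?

Start with what the microscope detects. It sees the newly made fusion, while the native protein stays dark. After subtracting background, define contrast as:

E = mean nucleolar intensity / mean nucleoplasmic intensity.

A useful marker needs E clearly above 1. That requires translation, nuclear entry and accumulation of the fusion in nucleoli. Knowing where the native protein lives does not guarantee the last step.

Now apply what is known from bench work. In full-grown oocytes, Dkc1 and Nop10 fusions achieve nuclear entry but no detectable accumulation, for reasons still unresolved. Their E will therefore not be clearly above 1, although both are true nucleolar proteins. Raising the gain scales numerator and denominator together and cannot help. Imaging Dkc1 itself calls for embryos, where it does accumulate.

Gar1 belongs to the same complex but does concentrate in oocyte nucleoli, as does fibrillarin. Those two meet the requirement.

Choose mCherry-fibrillarin and GFP-Gar1. Inject 10 nL of mRNA at 100 ng/μL, wait 24–72 hours, and isolate nuclei in oocyte Ringer's solution for imaging.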